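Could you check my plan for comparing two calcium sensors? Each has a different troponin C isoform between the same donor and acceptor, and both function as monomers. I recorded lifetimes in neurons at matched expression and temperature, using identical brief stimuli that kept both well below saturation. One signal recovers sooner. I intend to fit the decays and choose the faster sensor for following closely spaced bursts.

Your plan is sound. Moving a tagging design between isoforms can mislead when the response depends on subunit assembly, as in CaMKII, where neighbours phosphorylate each other to prolong activity. Your sensors work as monomers, so that concern does not apply and no assembly tests are needed.

Fit each recovery to ΔL(t) = A exp(−t/τ) + C, where ΔL is the lifetime change, and inspect the residuals. Average repeated trials within each cell, then compare τ between sensors with a confidence interval. Choose the faster one, provided its response stands clearly above the noise.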